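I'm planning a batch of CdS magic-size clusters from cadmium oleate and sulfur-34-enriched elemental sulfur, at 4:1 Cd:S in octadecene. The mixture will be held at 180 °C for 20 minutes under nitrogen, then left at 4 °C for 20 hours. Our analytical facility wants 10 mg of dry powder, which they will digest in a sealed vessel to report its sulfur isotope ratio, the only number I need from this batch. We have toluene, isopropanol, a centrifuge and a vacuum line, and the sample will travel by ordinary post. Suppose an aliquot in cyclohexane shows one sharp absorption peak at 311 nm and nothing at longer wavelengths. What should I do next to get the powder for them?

Your sulfur went in from one enriched source, and the sharp 311 nm peak suggests that some of it now sits in clusters, with no sign of larger dots. The rest may be unreacted sulfur, products of its reaction with octadecene, or cadmium-sulfur precursors that absorb little there. All of these came from the same stock. Incomplete conversion can fractionate isotopes slightly, but that should be negligible for reporting an enrichment level.

When you add isopropanol, the clusters should precipitate while most octadecene and soluble sulfur compounds stay in the supernatant. At 4:1 Cd:S, excess cadmium oleate will probably come down too. It adds weight without adding sulfur, so it lowers the sulfur content but leaves the ratio alone. Even a ligand-rich 10 mg should contain plenty for the measurement.

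Alcohol, drying and a warm journey could all change the clusters themselves. They might convert to the isomer absorbing near 322 nm, aggregate or grow, which would be a problem if you needed their spectrum or structure. But the sulfur atoms stay in the solid through those changes, and the digestion will destroy the structure anyway.

What would matter is sulfur leaving or foreign sulfur arriving. Cadmium sulfide will not evaporate on your vacuum line, and it should not release hydrogen sulfide without acid. Surface oxidation in the post would leave sulfur behind as involatile salts, and the sealed vessel retains what digestion releases. Clean reagent-grade solvents should contribute far too little ordinary sulfur to matter.

So go ahead with the usual workup. Dilute with a little toluene, add roughly three volumes of isopropanol, centrifuge and discard the supernatant into cadmium waste. Redisperse and precipitate twice more, dry under vacuum to constant weight, and post at least 10 mg in a sealed vial packed and labelled for a cadmium compound. Tell the facility the approximate enrichment so they can calibrate and manage carryover. I am confident this will give you the number you need, whether or not the 311 nm peak survives.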